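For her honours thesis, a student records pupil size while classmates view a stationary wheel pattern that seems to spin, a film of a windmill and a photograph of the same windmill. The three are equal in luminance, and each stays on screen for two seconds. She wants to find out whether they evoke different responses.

**Which samples should she average?**

She should average all two seconds, minus baseline, for every stimulus. Responses can diverge from about 350-500 ms, so discarding the first second as light reflex can make an illusion's constriction and recovery resemble dilation.

**How can she detect that constriction?**

She fits diameter = a + b × time around 400-650 ms, checking this provisional timing in pilot traces, and compares slopes within classmates. Negative slopes indicate constriction.

**Would it prove a perceptual effect?**

No. She needs similar patterns that look motionless, ideally matched for contrast and spatial frequency.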